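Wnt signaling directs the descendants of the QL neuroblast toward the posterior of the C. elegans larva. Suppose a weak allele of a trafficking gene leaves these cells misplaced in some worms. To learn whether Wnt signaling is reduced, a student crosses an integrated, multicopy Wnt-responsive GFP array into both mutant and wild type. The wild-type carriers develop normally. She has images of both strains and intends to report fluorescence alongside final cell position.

These two strains cannot separate the effect of the allele from its interaction with the array. Wild-type cells have reserve capacity, so they may absorb a disturbance that makes weakened cells fail. A reporter can thus look harmless in controls while changing the severity, or even the apparent kind, of a mutant defect. Extra regulatory DNA might compete for limiting factors, but the insertion site or linked variants could also be responsible. How often this happens is unknown, so test it directly.

1. Raise four strains at one temperature: wild type and mutant, each with and without the array. Derive them from siblings where possible. Check what regulatory DNA the array adds and whether it interrupts a gene.

2. Score all four without using GFP, for example by locating the nuclei with Nomarski optics. Record their positions and the fraction of worms affected.

3. Calculate mutant minus wild type without the array, then with it. This is the decisive comparison. If the effects differ beyond sampling error, treat the array chromosome as a modifier.

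4. Define the defect in array-free mutants, distinguishing cells that stop short from cells that travel the wrong way.

5. Measure signaling in array-free worms, for example by single-molecule FISH for the endogenous Wnt target mab-5. If it is unchanged, examine other inputs to migration, vetting any new reporter in the same way.

6. Check whether altered division or cell death explains the phenotype by following the lineage and, if cells are missing, blocking apoptosis.

7. Confirm the array-free phenotype with an independent allele and a rescue transgene.

The array is reasonable to use under these conditions if mutants are equally affected with and without it, provided the defect could still get worse. An already maximal defect cannot reveal enhancement.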